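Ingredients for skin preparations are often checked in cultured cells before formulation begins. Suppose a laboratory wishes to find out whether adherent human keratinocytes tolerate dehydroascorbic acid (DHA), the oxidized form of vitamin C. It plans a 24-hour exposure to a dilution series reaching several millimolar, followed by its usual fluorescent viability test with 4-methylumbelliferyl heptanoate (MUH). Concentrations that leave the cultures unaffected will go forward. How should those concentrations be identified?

Follow the MUH reading with a sulforhodamine B (SRB) protein stain of the same wells, and examine both before describing any concentration as having no effect.

The grounds for this advice come from human glioblastoma cells. In that system, 24 hours in 4 mM DHA leaves MUH fluorescence almost unchanged even though SRB staining is reduced by up to about half. The much stronger toxicity of ascorbate shows up in both assays. A convincing positive control therefore does not demonstrate that MUH can see a moderate loss, which is just the kind of loss that a tolerance test must find. Whether keratinocytes show this discrepancy is not established, so a level MUH curve in these cells should be checked before it is trusted.

The paired measurement needs no additional cultures. When exposure ends, rinse the wells with phosphate-buffered saline (PBS) and supply MUH at 100 µg/mL in medium lacking both serum and phenol red. Hold the plate at 37 °C for an hour and record emission at 460 nm. Without delay, rinse twice in cold PBS and fix the cells with 10% trichloroacetic acid at 4 °C for 30 minutes. Complete the SRB stain in the usual way and measure absorbance.

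Next, divide each fluorescence value by the untreated fluorescence mean, divide each absorbance by the untreated absorbance mean, and multiply both by 100. Plot the two series on common axes and inspect the highest concentration most closely. Where both remain at control level, neither assay has detected an effect. Where SRB declines by more than replicate variation beneath a level MUH curve, the fluorescence assay is overlooking a real difference in attached protein. That difference may reflect killing, slower growth or detachment, which SRB does not separate.

Present both series in the report, and exclude any concentration with such an SRB decline from the group advanced as leaving the cultures unaffected.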